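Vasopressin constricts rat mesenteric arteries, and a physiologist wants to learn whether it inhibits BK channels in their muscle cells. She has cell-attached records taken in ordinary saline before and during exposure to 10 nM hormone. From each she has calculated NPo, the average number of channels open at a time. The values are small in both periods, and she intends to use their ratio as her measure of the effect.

At steady voltage, model activity as NPo = A(c) × (1 − I), where A rises with calcium c and I is fractional inhibition. Her ratio equals (1 − I) × A(c_after)/A(c_before). Vasopressin raises calcium, so the second factor can mask the first.

Isolating I requires constant calcium. Removing calcium drives A toward zero and may disable the inhibitory signaling, so calcium should be held high. She should apply 1 µM ionomycin with 1.8 mM bath calcium, await a plateau, and then add vasopressin alongside it. If imaging confirms no further rise, A cancels, leaving I = 1 − NPo(vasopressin plus ionomycin)/NPo(ionomycin) at that elevated calcium level.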